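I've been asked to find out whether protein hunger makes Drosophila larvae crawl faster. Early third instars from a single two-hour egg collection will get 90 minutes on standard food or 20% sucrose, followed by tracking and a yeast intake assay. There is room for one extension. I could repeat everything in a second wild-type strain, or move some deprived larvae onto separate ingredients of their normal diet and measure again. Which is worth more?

The obvious worry is that older, larger larvae crawl faster, but both groups come from one short egg collection, so age is matched.

What bothers me more is that we remove something by substituting something else. A substitute has effects of its own, and those get booked to whatever is missing. Repeating the comparison only repeats the mistake.

My substitute is sugar at 200 g per liter, which divided by 342 gives 0.58 M. That probably takes water out of the animals. If two strains both sped up and both ate more yeast, I'd feel twice as sure about protein while perhaps having measured thirst twice.

So I'll take the second option, and the first ingredient to give back is water. Larvae treated this way drink about double the fed amount, and a quarter of an hour on water returns them to roughly fed speed while they still lack protein. Eating more yeast can't vouch for the cause of the crawling.

At 90 minutes I'll split the sucrose group, moving half to plain water for 15 minutes and leaving half where they are. I'll test both against fed larvae of the same age, keeping every rinse brief and identical so that washing doesn't become a drink. Speed and yeast intake each get their own comparison. Whatever recovers on water points to water balance, and whatever remains I'll treat as possibly nutritional.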